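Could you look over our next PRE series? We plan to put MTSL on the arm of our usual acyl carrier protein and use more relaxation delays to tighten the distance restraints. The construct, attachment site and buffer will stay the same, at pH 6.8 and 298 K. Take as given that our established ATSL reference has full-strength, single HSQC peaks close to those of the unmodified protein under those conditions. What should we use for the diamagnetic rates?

Most people would reach for the existing ATSL reference, and here they would be right. ATSL spoils a reference when it splits amide peaks, as it does on the arm of mACP9, even at the sites with the largest PREs. The remedy there is to reduce the MTSL sample with ascorbate.

What decides the matter for another protein is comparison with its probe-free spectrum, and yours passes at the working pH and temperature. Keep the ATSL reference, record both samples with identical settings, and subtract its rates from the paramagnetic ones.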